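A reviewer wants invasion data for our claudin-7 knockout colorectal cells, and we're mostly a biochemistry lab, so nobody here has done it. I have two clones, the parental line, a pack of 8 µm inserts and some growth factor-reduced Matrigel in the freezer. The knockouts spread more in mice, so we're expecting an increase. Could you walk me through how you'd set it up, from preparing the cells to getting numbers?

I'd run all three lines through Matrigel-coated inserts towards serum, with uncoated inserts alongside to distinguish invasion from general motility. Colorectal lines vary widely, so first pilot the parental line and one clone at 50,000 and 150,000 cells for 24 and 48 hours.

For 24-well inserts:

- The day before, thaw the Matrigel on ice in the fridge and chill your tips. Move cells at about 70% confluence into 0.5% serum overnight.
- Dilute the Matrigel to about 0.3 mg/mL in cold serum-free medium, add 100 µL per insert, and incubate for two hours at 37°C. Gently remove excess liquid just before seeding. Use one lot throughout.
- Detach with Accutase, wash, and count single cells carefully, since the parentals may clump more. Seed in 200 µL of serum-free medium with 0.1% BSA.
- Put 700 µL of medium with 10% FBS underneath and check for trapped bubbles. Use duplicate or triplicate inserts, plus a no-serum control for each line.
- At the endpoint, clear the upper surface with damp cotton swabs. Fix in 4% paraformaldehyde for 15 minutes, stain with 0.1% crystal violet for 20, rinse in water and dry.
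- Photograph five preset fields per insert at 10x and count blind. Aim for roughly 30 to 100 parental cells per field, leaving room for an increase.

Detaching the cells breaks their junctions, which could hide the difference if claudin-7 restrains invasion through cell contacts. It may not work that way, so include a pilot set starved on the inserts instead: 12 hours with serum-free medium on both sides, then move them over FBS. Before accepting a negative result, stain an unswabbed parental insert to check that claudin-7 is at cell borders when the gradient starts.

Run three independent experiments and use their means for statistics, comparing each clone with the parental line. Report invaded cells per field and the coated to uncoated ratio, provided the uncoated membranes aren't saturated. Also plate the same suspensions in ordinary wells and count at the endpoint, because the reviewer may ask whether growth explains the difference.

If cells cross only uncoated inserts, halve the Matrigel concentration or extend to 72 hours. If they barely cross either, coat the underside with 10 µg/mL collagen I. Borrowed HT-1080 cells make a good positive control for the pilot.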